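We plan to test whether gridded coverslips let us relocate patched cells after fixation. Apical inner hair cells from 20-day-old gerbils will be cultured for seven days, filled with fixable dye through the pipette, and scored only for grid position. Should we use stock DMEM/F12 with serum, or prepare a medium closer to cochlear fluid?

Survival might seem doubtful, but apical gerbil cells of this age stay recordable for at least eight days. The plan does, however, separate cells from their native fluid for a week, and traits sustained by that environment can fade. Here millimolar calcium suppresses the resting transducer current, so fast BK current vanishes by about day 5 and the immature inward rectifier returns. Lowering calcium to 40 µM helps preserve BK.

That change misleads only when the answer depends on the cell's maturity. This answer is a position. The pipette delivers dye whichever potassium channels are present, and a regressed cell marks its square just as well. Use the stock medium, note each square at patching, fix the tissue, and count how many filled cells can be found again.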